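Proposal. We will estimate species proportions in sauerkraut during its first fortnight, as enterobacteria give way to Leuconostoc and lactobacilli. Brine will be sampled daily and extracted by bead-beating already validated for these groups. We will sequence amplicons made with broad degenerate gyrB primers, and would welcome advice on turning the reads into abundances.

Review. Uneven lysis is the customary objection, but your validated extraction answers it. My concern is deciding which reads count, since a tally distorts comparisons whenever it excludes more of one group's signal than another's. Washing immune cells from lungs, for example, can understate the harm done by long fibres, possibly because congested regions retain their cells.

Here the natural choice, gyrB alone, would exclude its paralogue parE. In meat communities amplified with F64/R353, parE provides most Leuconostoc reads and no enterobacterial ones. I suspect that your takeover would appear late and weak, although the shares need measuring in your system.

Assign reads against both genes, and calculate parE/(gyrB + parE) for each species. Wherever parE appears, sum the two without halving, and divide by all reads of both genes. A mock community of your sauerkraut species should show whether those sums track the input.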